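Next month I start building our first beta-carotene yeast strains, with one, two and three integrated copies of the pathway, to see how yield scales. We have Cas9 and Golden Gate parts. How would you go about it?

I'd build one cassette carrying Xanthophyllomyces dendrorhous crtE, crtYB and crtI, each with a different promoter and terminator, and integrate it sequentially with Cas9 into CEN.PK.

- Use characterized sites such as X-3, XI-2 and XII-2, with 500 bp homology arms and about 1 µg of linear donor.
- Make a single-copy strain at each site too, so you can separate position from dosage.
- Verify junctions and copy number, keeping three independent clones each.
- Grow for 72 hours in YPD at 30 °C, bead-beat in acetone under dim light, and quantify per dry weight by HPLC, since lycopene confounds color.

If yield plateaus, add one tHMG1 copy to every strain to improve precursor supply. Freeze stocks early, because pale mutants can take over.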